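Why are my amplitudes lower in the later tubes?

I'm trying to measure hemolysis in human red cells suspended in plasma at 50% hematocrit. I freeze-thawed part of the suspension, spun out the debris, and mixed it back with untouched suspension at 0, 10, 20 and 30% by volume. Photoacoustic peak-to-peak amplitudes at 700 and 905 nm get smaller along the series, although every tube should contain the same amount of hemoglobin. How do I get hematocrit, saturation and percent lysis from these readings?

That decline is your measurement. Equal hemoglobin does not ensure equal near-infrared amplitude in concentrated blood. Expect apparent hemoglobin to fall about 1% for each percent of cells lysed, which makes it behave like intact-cell hematocrit. Free hemoglobin still absorbs. Reduced scattering may shorten light paths and weaken energy deposition near the surface, but the cause is unsettled.

1. Use your 0% tube as the reference and spin a portion to get its hematocrit, H0. Every donor needs such a reference, because otherwise lysis looks just like a low starting hematocrit.
2. Assay total hemoglobin independently in every tube. Any that you discarded with the debris would mimic the effect.
3. Hold the geometry fixed, and divide each amplitude by incident fluence and gain to get P1 and P2. Your wavelengths lie on opposite sides of 800 nm, as they should.
4. Using tabulated extinction coefficients, solve Pi = εHb(λi)·a + εHbO2(λi)·b at both wavelengths. Apparent hemoglobin is T = a + b, and saturation is b/T.
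5. Take T0 from the reference. Intact hematocrit is H0·T/T0 and lysed fraction is 1 − T/T0. For example, a ratio of 0.80 would mean 40% hematocrit and 20% lysis before correction.
6. Fit estimated against known lysis in your mixtures, and use that curve to correct unknowns. Raw estimates can run ten points or more too high at the upper end.
7. Run replicates to find your detection limit. Expect to see 20% lysis, but don't count on seeing 5%.

As a check, estimated and spun hematocrit should agree within about 10% up to roughly 15% lysis. Saturation should drift upward by only a few points, since it depends on a ratio, but verify it separately because it can read 10–20 points below spectrophotometry of diluted samples.

The evidence is narrow and there is no in vivo validation, so recalibrate whenever you change concentration, wavelengths or transducer.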